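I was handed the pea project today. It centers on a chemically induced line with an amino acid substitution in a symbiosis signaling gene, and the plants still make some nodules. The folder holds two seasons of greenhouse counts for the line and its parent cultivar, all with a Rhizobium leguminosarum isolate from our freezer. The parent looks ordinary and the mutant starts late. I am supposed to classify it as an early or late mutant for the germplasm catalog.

My first impulse is to write "early," but both seasons describe just one plant-bacterium pairing. If our isolate suits this cultivar poorly, it could magnify a small early weakness and keep me from seeing later trouble. The parent's timing won't tell me, since a fully functional plant may start promptly with either kind of partner. Above all, I need a highly compatible strain for comparison. The basis for this concern is slim and comes from Medicago, so I will have to find out whether pea behaves similarly.

I'll begin by ranking several pea rhizobia, including ours, by the parent's shoot dry weight on low nitrogen. Then I'll inoculate both genotypes in parallel with our isolate or the best alternative, at equal cell densities. A null line goes in too if I can get one.

Around day 3, I'll use GUS-marked derivatives to examine curling and infection threads, since timely primordia don't guarantee sound infection. Near days 4, 10 and 18, shifted to fit the parent's pace, I'll count primordia, white nodules and pink nodules separately. I'll compare mutant with parent within each strain, then test whether that difference changes between strains.

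At about three weeks I'll run acetylene reduction, dividing nanomoles of ethylene by milligrams of nodule and hours of incubation. I need the percentage of pink nodules beside it, because a handful could fix well while the rest stay white. At four weeks I'll section pink nodules from the more compatible pairing, looking for excess starch, disordered symbiosomes and a shortage of uninfected cells. At eight weeks I'll dry and weigh shoots.

Whatever goes wrong with both strains gets cataloged as the allele's phenotype in our greenhouse. Whatever changes gets marked strain-dependent. If the entry is due sooner, I'll record a delay with our named isolate and leave the early-or-late box empty.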